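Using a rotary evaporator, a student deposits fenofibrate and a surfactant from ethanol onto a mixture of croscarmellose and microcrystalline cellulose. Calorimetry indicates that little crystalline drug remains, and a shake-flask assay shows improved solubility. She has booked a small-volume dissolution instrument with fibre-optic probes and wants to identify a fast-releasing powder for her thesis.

**Do her measurements establish fast release?**

No. Soluble, mostly amorphous preparations can release slowly, and drying with cellulose can shift the rate either way relative to dry blending.

**What should she make next?**

She should evaporate the solution onto croscarmellose alone, then add dry cellulose. This order can roughly double early ezetimibe release when additional surfactant achieves little.

**How can she tell whether it suits fenofibrate?**

Evidence is narrow and inconsistent across laboratories, so she should compare its early dissolution with a dry blend and her original powder, matching composition and granule size.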